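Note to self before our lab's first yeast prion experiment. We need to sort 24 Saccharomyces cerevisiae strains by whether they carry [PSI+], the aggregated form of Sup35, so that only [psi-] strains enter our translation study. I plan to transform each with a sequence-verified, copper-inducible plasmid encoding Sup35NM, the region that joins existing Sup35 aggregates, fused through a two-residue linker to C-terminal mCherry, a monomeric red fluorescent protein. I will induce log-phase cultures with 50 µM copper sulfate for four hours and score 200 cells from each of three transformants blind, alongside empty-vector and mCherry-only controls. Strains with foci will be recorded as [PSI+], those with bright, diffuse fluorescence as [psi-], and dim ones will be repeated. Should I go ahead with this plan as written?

Let's work out how each call could be wrong. Foci could appear in a [psi-] strain because excess Sup35NM can seed the prion, particularly in a [PIN+] background. But that usually takes longer induction and affects a minority of cells, whereas existing [PSI+] should give foci in many. It would also only cost us a usable strain. Clumping of mCherry itself is covered by the mCherry-only control, and poor expression is covered by repeating dim cultures.

The costly error is bright, diffuse fluorescence in a [PSI+] strain, because that admits it to the translation study. Diffuse signal means no prion only if the fluorophore is still attached to NM and the fusion can join aggregates. Sequencing establishes neither.

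Could the short linker obstruct joining? Possibly, but the flexible M region already separates the prion-forming N region from the tag, so that seems less likely. Could the tag come off? I know as background that red fluorescent fusions can be clipped near the junction in yeast, and that the fluorescent barrel resists proteolysis. Here it sits next to a long, disordered region exposed to proteases. Clipped NM could enter aggregates invisibly while free mCherry fills the cytoplasm. That would look bright and diffuse, so the rule about dim cultures would never catch it.

Would anything else in the plan reveal this? The mCherry-only control would look exactly like the failure, and blind scoring of three transformants would simply reproduce it. Nothing shows that this particular construct can produce foci at all, and as newcomers we could readily believe that all 24 strains were [psi-]. Cleavage is only a risk, but I am sure the present controls cannot exclude it.

So we shouldn't screen yet. First we run the exact protocol on a known [PSI+] strain and its guanidine-cured derivative. If the former shows foci in many cells and the latter stays diffuse, we proceed with all 24 as planned. If both are diffuse, we switch to an established Sup35NM-GFP reporter that passes the same test.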